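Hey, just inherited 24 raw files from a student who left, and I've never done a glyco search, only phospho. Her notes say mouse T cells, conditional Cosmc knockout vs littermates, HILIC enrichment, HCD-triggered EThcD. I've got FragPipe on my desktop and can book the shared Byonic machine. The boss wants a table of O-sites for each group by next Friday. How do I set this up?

Use FragPipe with O-Pair, which identifies glycopeptides from HCD and localizes sites from EThcD.

1. Load the glyco-O-Pair workflow and reviewed mouse UniProt with decoys and contaminants. Confirm her protease, alkylation and genotype key.
2. Assuming trypsin and iodoacetamide, use two missed cleavages, fixed carbamidomethyl, variable methionine oxidation, 20 ppm and HCD/EThcD pairing.
3. Search both groups together, allowing three glycans per peptide: Tn, sialyl-Tn, and cores 1 and 2 with zero to two sialic acids, including NeuGc.
4. Test one file per group first. Knockouts should show mostly Tn. Any core 1 could reflect undeleted cells or, less certainly, residual synthase activity, since Cosmc is only its chaperone. Check those matches for m/z 366.140 and supporting EThcD fragments.
5. Filter to 1% FDR and tabulate Level 1 and 1b sites by group, listing ambiguous ones separately.

Save Byonic for checking key sites. HILIC retains Tn peptides poorly, so report sites missing from knockouts as "not detected".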